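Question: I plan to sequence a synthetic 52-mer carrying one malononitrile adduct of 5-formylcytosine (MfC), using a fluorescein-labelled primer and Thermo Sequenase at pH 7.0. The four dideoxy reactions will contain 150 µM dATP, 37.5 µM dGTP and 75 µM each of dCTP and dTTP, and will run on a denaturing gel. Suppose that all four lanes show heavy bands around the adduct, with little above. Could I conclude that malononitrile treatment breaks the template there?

Best answer: Your enzyme has to cross a site that accepts more than one substrate. Wherever substrates compete, their concentrations help decide which intermediate forms, and an intermediate that is slow to react further piles up. The mixture itself can therefore create a stop.

Here the competitors are A and G. Although MfC is known for reading as T, Thermo Sequenase inserts both at pH 7.0, and it pauses after A. Judging from the related KlenTaq, your mix would put A into roughly 85% of the strands, though that isn't a measured stall fraction. An intact template would give short products in every lane, so those bands couldn't establish breakage.

Reverse the ratio to 37.5 µM dATP and 150 µM dGTP, leaving the other two at 75 µM. Use 1.125 µM ddATP and 4.5 µM ddGTP in their respective tubes, allow two hours at 60 °C, and include a lane without terminator. Broken templates can't be rescued by a change of nucleotides, whereas pausing after A should diminish, with more of the primer reaching full length.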